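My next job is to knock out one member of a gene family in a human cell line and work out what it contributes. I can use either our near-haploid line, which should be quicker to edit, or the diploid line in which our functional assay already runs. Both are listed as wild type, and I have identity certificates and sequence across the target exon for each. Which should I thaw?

I can't choose from those records, because none shows which family members the cells make. A wild-type line can lack one. HAP1 can lack FASTKD2, though some laboratories find it expressed, so I need to examine our own stocks for my family.

If my target is silent, I could spend months on an edit that removes no protein. If a relative is silent, my single knockout would be missing two members.

I'll run RT-PCR and immunoblots for the target and every paralog in both lines. An expressing line goes alongside, or I won't know whether a blank means absence or a bad assay.

If neither has the full set, I can try supplying the missing gene. For a missing relative, I could instead disclose it and narrow my claims about compensation.

Levels can also rise or fall after editing, so I'll blot the family and related machinery in the clones and confirm changes by rescue.

I'll thaw both, and take the quicker line if it expresses the whole family.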